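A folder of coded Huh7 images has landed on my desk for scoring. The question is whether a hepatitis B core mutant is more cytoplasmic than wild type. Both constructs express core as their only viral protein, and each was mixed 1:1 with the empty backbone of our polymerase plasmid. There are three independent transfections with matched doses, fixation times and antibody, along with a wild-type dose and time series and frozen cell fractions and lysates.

A hasty verdict would blame any cytoplasmic staining on the 1:1 mix and throw out usable images. That worry belongs to experiments that supply polymerase, which tends to retain core in the cytoplasm. For those, I would begin with polymerase plasmid under one-fifth of the core plasmid mass and verify cytoplasmic calls without it.

These cells received empty backbone, and neither core construct makes polymerase. They already are the polymerase-free condition, so I have no ratio to correct.

I will score as usual, assigning about 500 core-positive cells per sample to mainly nuclear, mainly cytoplasmic or mixed before breaking the code. Then I will compare the mutant with wild type within each transfection. The dose and time series will show me where our baseline sits, since wild type can be quite nuclear early or when scarce.

I will blot the lysates for comparable expression, because more abundant core could look more cytoplasmic, and use the fractions to check any shift. If the difference repeats at similar expression, I will report it as it stands.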